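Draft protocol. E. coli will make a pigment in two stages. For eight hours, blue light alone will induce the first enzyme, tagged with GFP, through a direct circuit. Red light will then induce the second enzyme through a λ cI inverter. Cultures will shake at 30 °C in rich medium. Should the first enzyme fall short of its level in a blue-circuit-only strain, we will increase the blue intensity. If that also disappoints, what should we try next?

Comments. The staging assumes that a circuit awaiting its turn does nothing. An inverted circuit, though, is kept waiting by continuous repressor production, so postponing its output prolongs the cell's exposure to that repressor.

Your first stage is thus eight hours of high cI. A shortfall could be mistaken for a weak blue promoter or leaky production of the second enzyme, and keeping red out more strictly would not help.

A cI inverter can reduce expression from a circuit that has no designed cI target precisely when its own output is off, contrary to burden reasoning. How it does so is unknown, and costly enzymes may behave differently from reporters, so test this before rebuilding the blue circuit.

1. Write down the expected cI level for each stage and light combination.
2. Measure both enzymes across red and blue intensities, including zero and red as low as 1–2 µW/cm². Strong blue may itself activate the red sensor.
3. At fixed blue, divide background-corrected GFP per OD with red on by that with red off. A value above one suggests repressor-associated suppression, and one below suggests burden.
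4. Repeat with the red sensor lacking its inverter. Loss of the dependence implicates the inverter, although the loads are not matched.
5. If it is implicated, try the inverter-free circuit for production. Reverse the red schedule, and check that an output perhaps sevenfold lower supplies enough of the second enzyme.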